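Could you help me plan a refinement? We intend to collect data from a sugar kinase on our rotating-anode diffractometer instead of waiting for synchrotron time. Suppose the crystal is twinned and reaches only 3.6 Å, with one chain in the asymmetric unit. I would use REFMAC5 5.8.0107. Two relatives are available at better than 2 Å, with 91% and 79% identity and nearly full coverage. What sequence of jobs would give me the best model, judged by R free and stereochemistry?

Begin by switching off riding hydrogens. For single-chain proteins at worse than 3 Å, REFMAC5 usually returns an R free about half a percentage point higher with them included. People leave them on because they bring no extra refined parameters, but that does not make them free of cost. Here is the plan I would follow.

1. Put MAKE HYDROGEN NO in every job, and add TWIN for your twinned data.
2. Leave the X-ray weight automatic. A value picked by hand usually ends with a slightly worse R free.
3. Use the 91% relative as your reference. Both pass the minimum of 75% identity and coverage, but references in the 75–85% identity range usually do worse than jelly-body restraints alone. If you find more above 85%, begin with the one whose global and local r.m.s.d. to your model have the lowest sum.
4. Run ProSMART on that reference with `-restrain_all -side -sigmatype 0`.
5. Give REFMAC5 those restraints for 40 cycles, setting EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
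6. Pass the resulting coordinates to a new job. Remove the external restraints and run 20 jelly-body cycles with RIDG DIST SIGM 0.01. Resist merging the jobs to save time, since consecutive runs reach the lowest R free more often than a combined run or either treatment by itself.
7. Although this is the best starting protocol, no single one wins for most structures. Let LORESTR compare it with other reference sets, hydrogen-bond restraints and jelly-body alone.

Because you care about stereochemistry as well as fit, and the two often favour different runs, judge the candidates by the Q-score, which combines R free and MolProbity percentile. Take the kinase model with the lowest Q-score forward to rebuilding.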